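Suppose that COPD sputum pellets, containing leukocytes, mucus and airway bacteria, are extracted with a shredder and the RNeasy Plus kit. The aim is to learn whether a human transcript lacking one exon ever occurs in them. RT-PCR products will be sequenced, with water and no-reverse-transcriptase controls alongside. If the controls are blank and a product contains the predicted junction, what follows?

Amplification of human genomic DNA is the familiar fear, but the blank control without reverse transcriptase answers it. A subtler feature is that the sample includes objects that the extraction may not open, and enclosed material can evade a cleanup step. Sputum bacteria probably survive lysis in this way, leaving their DNA in the RNA despite the gDNA eliminator. This inflates absorbance and reduces true input. Quantitative work therefore calls for 5 minutes of vortexing with 0.5–1.0 mm ceramic beads before that column, in preference to damaging rounds of DNase.

To mislead, however, the contaminant must affect something on which the conclusion rests. This conclusion rests on a sequence. Bacterial DNA may well be present and might weaken the product, but it cannot supply two human exons joined together. The variant occurs in the sample. Keep the ordinary extraction, and report the junction as detected.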